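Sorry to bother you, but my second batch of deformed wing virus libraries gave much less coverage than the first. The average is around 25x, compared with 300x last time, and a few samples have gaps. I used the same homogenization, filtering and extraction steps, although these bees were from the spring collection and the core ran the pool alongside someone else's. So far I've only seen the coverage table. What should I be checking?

My bet is less virus in the spring bees, since DWV usually peaks with Varroa in late summer and autumn. Ask the core for total reads, percent mapped and duplication for both batches.

- If totals are similar but the viral share fell, compare batches by RT-qPCR. Screen future samples and pool by viral load.
- If totals fell roughly twelvefold, you got less of the run, so request a top-up. Check the undetermined reads for your indexes first.
- If gaps recur in the same places, map against both DWV-A and DWV-B, as the dominant variant may have changed.
- If duplication is high, remake the libraries with more RNA.

An even 25x is adequate for consensus sequences, so you may only need to rescue the gappy samples, for which tiled amplicons work well.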